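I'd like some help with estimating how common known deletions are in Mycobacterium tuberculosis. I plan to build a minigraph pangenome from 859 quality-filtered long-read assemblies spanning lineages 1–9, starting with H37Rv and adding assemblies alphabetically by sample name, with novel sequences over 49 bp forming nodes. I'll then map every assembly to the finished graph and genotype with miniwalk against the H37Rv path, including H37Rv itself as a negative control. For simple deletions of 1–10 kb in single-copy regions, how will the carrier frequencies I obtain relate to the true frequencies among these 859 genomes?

Your frequencies should closely match the true ones among these 859 genomes. Long-read assemblies readily span 1–10 kb deletions, and single-copy flanks anchor them unambiguously, so each becomes a simple bypass of part of the H37Rv path.

The alphabetical order could matter where repeats or overlapping alleles allow several representations, but these deletions offer little such freedom. H37Rv supplies the sequence from the start, and whichever carrier comes first adds essentially the same bypass, give or take a few bases. Because you then genotype every assembly against the finished graph, early and late genomes have the same paths available. Report each frequency as carriers divided by genomes callable at that locus.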